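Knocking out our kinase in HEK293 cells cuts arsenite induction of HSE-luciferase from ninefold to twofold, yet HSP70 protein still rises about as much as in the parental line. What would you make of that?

My best guess is that the kinase affects the reporter's output more than it affects the cell's ability to make HSP70. That could still mean a real reduction in HSF1 activity, but I wouldn't claim it from luciferase alone. I'd consider three explanations.

1. HSF1 activity is reduced, but HSP70 protein hides it. A minimal HSE reporter depends on one factor, whereas HSPA1A has a primed promoter, additional inputs and stress-regulated mRNA stability and translation. The remaining activity may be enough, particularly at a high dose or late time. Early transcripts and a lower arsenite dose should expose the defect.

2. The effect is specific to the reporter. Firefly luciferase misfolds readily, and arsenite inhibits translation while HSP70 is preferentially translated, so a more stress-sensitive knockout could lose light output with normal HSF1 activity. Test constitutive firefly luciferase under the same treatment. Look at the raw counts too, since a higher baseline or a shifting Renilla signal can shrink the fold change.

3. The blot is missing a difference. An antibody that also sees HSC70, or a saturated signal, will compress it, and HEK293 cells already have high basal HSP70 because of E1A. Use an antibody specific for the inducible form and a lysate dilution series.

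The most informative next experiment is qPCR for luciferase, HSPA1A, HSPA6 and DNAJB1 in both lines at 0, 1, 2, 4 and 8 hours, using your usual dose and about a third of it. HSPA6 is especially useful because its baseline is so low. If the endogenous transcripts are blunted, the kinase probably supports the HSF1 response. If only luciferase mRNA falls, the effect depends on promoter context, and if all are normal, look at luciferase translation or folding.

Before pursuing a mechanism, confirm the result in a second clone and rescue with wild-type and kinase-dead constructs, because HEK293 clones vary considerably. A heat shock run alongside will show whether the requirement is specific to arsenite.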